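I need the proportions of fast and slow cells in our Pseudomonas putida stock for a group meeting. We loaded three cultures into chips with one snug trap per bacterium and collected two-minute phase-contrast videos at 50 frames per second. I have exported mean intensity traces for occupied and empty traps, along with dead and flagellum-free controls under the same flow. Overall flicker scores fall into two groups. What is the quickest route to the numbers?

A quick split of those scores would count capable swimmers as slow whenever a long lull filled most of their video. Snugly trapped cells can move in and out of such lulls, so your two groups need not be two kinds of cell.

1. Divide the intensity SD in a moving 5-second window by the empty-trap SD. Inspect each cell's curve for changes of level.
2. Combine the windowed values with cells weighted equally. If they are bimodal, use the crossing of two fitted, weighted Gaussians as the boundary. If not, present the distribution unsplit.
3. Find each cell's share of windows under the boundary. As provisional cutoffs, over 90% means persistently slow, under 10% means persistently fast, and anything between means switching.
4. Present these three proportions with the observation time, and list the average share of time spent slow separately.
5. Say how many persistently slow cells resemble your nonmotile controls. Filtering them out beforehand could remove about half the low group.

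The size of the overcount is not well established, so compare against your original split. If the persistent fraction keeps shrinking from 30 to 60 to 120 seconds, label it an upper bound.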